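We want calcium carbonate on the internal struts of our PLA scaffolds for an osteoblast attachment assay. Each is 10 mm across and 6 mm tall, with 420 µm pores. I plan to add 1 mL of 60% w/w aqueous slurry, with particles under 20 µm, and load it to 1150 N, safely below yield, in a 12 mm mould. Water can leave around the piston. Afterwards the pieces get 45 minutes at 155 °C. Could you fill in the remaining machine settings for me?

Use displacement control at 150 mm/min, straight to 1150 N, and then stop. Anything around 100–200 mm/min should serve, whereas a routine 1–5 mm/min gives the same force reading with scant carbonate on the struts. Your large pores do not protect you, probably because a lengthy stroke squeezes water past the piston and thickens the slurry before it gets inside. Should a practice piece overshoot, trigger the stop earlier while preserving the speed. This advice has only preliminary support, so halve a finished scaffold and examine its core. If it looks bare, check the actual piston speed first.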